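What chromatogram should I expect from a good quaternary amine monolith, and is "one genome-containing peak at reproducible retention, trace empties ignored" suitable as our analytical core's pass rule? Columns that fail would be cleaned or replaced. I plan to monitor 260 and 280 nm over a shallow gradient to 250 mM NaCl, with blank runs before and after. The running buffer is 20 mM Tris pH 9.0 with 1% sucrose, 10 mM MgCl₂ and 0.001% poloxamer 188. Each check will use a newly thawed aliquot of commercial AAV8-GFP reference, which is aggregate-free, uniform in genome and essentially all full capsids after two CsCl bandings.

Two CsCl bandings select capsids by buoyant density, whereas a quaternary amine monolith separates them by surface charge. Particles carrying identical genomes can still differ in deamidation, phosphorylation, capsid protein ratio and conformation. A shallow gradient at pH 9.0 can respond to those differences, so a reference that is uniformly full need not elute as one peak.

Aggregates and partial genomes are unlikely sources of extra peaks given this material's specification. Fresh aliquots remove repeated freezing and thawing as a cause, and the blanks will expose carryover or buffer features. None of that removes charge variants. A good column could therefore show a main peak with shoulders, or several peaks, each with a 260/280 ratio around 1.3 to 1.4. Any trace empties would usually elute earlier, with a ratio near 0.6 to 0.7. The number of full peaks cannot be predicted from the information given.

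The risk is that your rule works backwards. A sharp column that resolves full variants would fail, while a worn one that merges them at about the usual retention would pass. Even if this lot gives a single peak, ignoring the empties leaves you with no direct measure of resolution.

Replace the rule with a comparison against this lot's measured profile. Run it in triplicate on a new or independently qualified monolith, using your exact buffer and gradient. If several reproducible peaks have the full-capsid ratio, accept them as normal and set limits on their retention, areas and separation, treating merging as deterioration. If only one appears, set limits on its width and tailing as well as retention and area. Clean columns that fall outside those limits, and replace them only if cleaning does not restore the profile.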